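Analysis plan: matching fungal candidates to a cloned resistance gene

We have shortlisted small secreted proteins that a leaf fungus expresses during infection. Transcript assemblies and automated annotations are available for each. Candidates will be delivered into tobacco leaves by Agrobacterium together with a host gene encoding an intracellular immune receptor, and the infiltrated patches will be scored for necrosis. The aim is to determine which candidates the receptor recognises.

Each candidate will be cloned as a complete spliced coding sequence and tested both whole and without its predicted signal peptide. Neither form suffices alone. Some effectors are recognised only once the peptide is removed, while others lose recognition when a predicted cut takes a few residues too many.

We will run two cleavage predictors. Where they disagree, or the peptide exceeds about 30 residues, we will add deletions every five or six residues from about 20, including each predicted site. To delete k residues, we will place a start codon before nucleotide 3k + 1 and amplify through the native stop. All forms will share one vector and be infiltrated with and without the receptor, beside a known recognised pair.

Reproducible, receptor-dependent necrosis from any form will count as evidence of recognition. No candidate will be excluded on one construct, and negatives will be retested in resistant and susceptible host lines where possible. These lengths rest on few effectors and are starting points. An active deletion will not be reported as the natural cleavage site.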